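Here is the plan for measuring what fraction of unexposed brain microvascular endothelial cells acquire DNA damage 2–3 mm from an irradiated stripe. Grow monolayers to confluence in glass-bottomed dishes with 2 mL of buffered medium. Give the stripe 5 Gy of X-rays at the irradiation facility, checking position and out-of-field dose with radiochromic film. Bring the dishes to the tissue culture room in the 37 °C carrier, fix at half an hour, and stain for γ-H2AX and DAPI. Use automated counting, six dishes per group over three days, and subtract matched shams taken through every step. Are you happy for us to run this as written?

Stray radiation is the first candidate for a false signal. One percent of 5 Gy is 50 mGy, enough for roughly one or two foci per nucleus, but the film addresses this provided it is read in that range. Confluence reduces replication-associated γ-H2AX, while buffering, the warm carrier and matched shams cover most handling stress. Six dishes over three days is reasonable replication.

The remaining question is how a signal travels 2 to 3 mm in half an hour. A small solute diffusing at about 0.001 square millimetres per second spreads roughly 2 mm in that time, and a cytokine about 0.6 mm. In still medium, the scored cells therefore sit near the edge of a developing gradient, where the response could depend strongly on local concentration.

Carrying the dish changes this. In a typical 35 mm dish, 2 mL forms a layer about 2 mm deep, which sloshes by millimetres within a second. A short walk can thus move released factors farther than diffusion would during the whole incubation. They could be diluted throughout the dish, lowering the response near the stripe, or delivered to cells they would otherwise never reach. Signalling through gap junctions would be less affected, but nothing establishes that it dominates here. Shams cannot correct for the mixing, because they have no irradiated stripe releasing anything.

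Mixing during transport is very likely. Its effect on the damaged fraction is less certain, with an underestimate through dilution a plausible outcome, but it bears directly on a measurement defined by distance. The plan should therefore be changed in one respect before it runs: keep the dishes, including shams, undisturbed at 37 °C in the irradiation position for the half hour, and fix them there before carrying them back.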